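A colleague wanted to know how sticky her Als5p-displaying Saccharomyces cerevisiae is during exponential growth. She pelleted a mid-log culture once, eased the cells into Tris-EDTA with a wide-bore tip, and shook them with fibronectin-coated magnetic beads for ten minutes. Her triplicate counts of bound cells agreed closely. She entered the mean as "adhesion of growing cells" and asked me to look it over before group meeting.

The number probably overstates adhesion in the flask. Als5p responds to force, apparently by clustering into high-avidity patches, and one spin with gentle resuspension can nearly double initial binding. Her replicates would still agree, since all were handled alike.

She should regrow the strain in buffered medium, such as synthetic medium with 50 mM MES at pH 5.5, and assay it without centrifuging. After reading density on a throwaway aliquot, she should swirl the flask, slowly pipette 1 mL per tube, and add one bead per ten cells. Shaking should stay near 170 rpm for ten minutes at most. She can then collect the beads magnetically, wash them once gently, release cells in 1 M NaOH for twenty minutes, and count by calibrated OD600 with the beads removed.

If Tris-EDTA is essential, she should first rehearse the transfer using the culture's own medium, accepting it only if binding matches never-centrifuged cells. The effect's size is poorly established across strains, so that check is also how she learns her own.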